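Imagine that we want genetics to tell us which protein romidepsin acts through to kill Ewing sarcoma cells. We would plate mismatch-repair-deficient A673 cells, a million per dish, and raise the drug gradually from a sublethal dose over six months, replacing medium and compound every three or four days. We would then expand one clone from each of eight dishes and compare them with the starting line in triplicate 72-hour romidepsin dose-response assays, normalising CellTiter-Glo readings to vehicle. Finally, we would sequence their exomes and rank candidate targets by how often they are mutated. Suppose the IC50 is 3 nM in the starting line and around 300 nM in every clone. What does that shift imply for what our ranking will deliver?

A hundredfold shift tells us that the clones are resistant, but our ranking finds the target only if mutations in it caused that resistance. Romidepsin is a good substrate of the efflux pump ABCB1 (P-glycoprotein), and as an HDAC inhibitor it can also induce the pump's expression. Six months of gradual escalation rewards each increase in efflux, which can readily produce a shift this large. By comparison, romidepsin inhibits several class I HDACs, so a mutation protecting one would leave the others inhibited. Mismatch-repair deficiency supplies more mutations without removing that obstacle.

All eight dishes can therefore converge on efflux. Increased transcription or amplification of ABCB1 needs no coding change, so our ranking could miss even the pump. Before sequencing, we should measure ABCB1 expression, test cross-resistance to paclitaxel and see whether tariquidar restores sensitivity. If it does, we should reselect with the pump blocked or deleted.

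The shift most likely reflects drug export, and our ranking will mainly deliver passengers in long or repeat-containing genes, leaving romidepsin's target unidentified.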